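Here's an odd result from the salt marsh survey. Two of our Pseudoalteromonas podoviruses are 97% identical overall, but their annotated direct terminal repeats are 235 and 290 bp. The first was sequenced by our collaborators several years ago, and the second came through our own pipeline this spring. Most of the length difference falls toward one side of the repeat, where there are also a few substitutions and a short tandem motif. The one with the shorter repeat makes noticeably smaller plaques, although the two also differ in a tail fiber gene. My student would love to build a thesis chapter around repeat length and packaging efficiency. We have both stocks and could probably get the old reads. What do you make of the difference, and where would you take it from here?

My bet is that the ends were called differently, or that one assembly miscounted the tandem motif. A real copy number difference is possible, but needs confirming.

- Check whether the extra 55 bases lie just outside the shorter annotated repeat, which would suggest an end called short.
- Get the old reads and ask about the platform and library prep. Nextera loses the termini, and even sharp Ion Torrent pileups can fall short at one end by enough to explain your gap. Run both datasets through one pipeline, comparing read starts and reads spanning the motif.
- Settle it with Sanger runoff reads from both ends of both virion DNAs, priming from unique sequence just inside the repeats. This works even without the old data.

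The tail fiber is the likelier explanation for plaque size, so compare adsorption and burst size next. I'd hold off on the chapter until the 55 bp difference is confirmed. Your student would then need to swap repeats and fibers separately to attribute any effect to either.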